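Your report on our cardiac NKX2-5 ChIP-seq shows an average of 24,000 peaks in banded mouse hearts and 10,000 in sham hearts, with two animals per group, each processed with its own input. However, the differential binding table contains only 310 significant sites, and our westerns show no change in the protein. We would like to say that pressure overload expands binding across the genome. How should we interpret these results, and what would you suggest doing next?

These results don't yet support genome-wide expansion. Peak counts depend heavily on enrichment and depth, so the defensible claim is that 310 sites changed detectably. There are four likely explanations, in this order:

- The banded ChIPs worked better or were sequenced more deeply, which inputs cannot correct. Downsample to equal usable reads, call peaks again, and compare the fraction of reads in a common peak set for each animal. A vanishing gap implicates depth, while one weak sham suggests a poor ChIP that needs repeating.
- The changes are real but modest, and two animals per group cannot detect them. Check whether banded-only peaks carry the NKX2-5 motif and rise in both animals. Weak sham signal there suggests existing sites crossing the calling threshold.
- The inputs differ. In MACS2, an input can add many weak peaks, probably by underestimating local background. Call each heart with and without its input at a fixed fragment length. If the gap closes without inputs and the extra peaks are flat and motif-poor, use no-control calls for all four, discarding sites with obvious input pileups.
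- A true global increase was normalized away. Compare MA plots normalized to reads in peaks and to background bins, remembering that better ChIP efficiency also produces an upward shift.

The westerns don't settle this, because occupancy can change at constant protein levels.

After that reanalysis, I would run at least four animals per group in balanced batches, adding a fixed proportion of spike-in chromatin before immunoprecipitation. A cheaper first step is ChIP-qPCR on new hearts at several gained, shared and negative sites. Consistent gains after spike-in normalization, at sites unbound in sham, would justify saying that binding expands.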